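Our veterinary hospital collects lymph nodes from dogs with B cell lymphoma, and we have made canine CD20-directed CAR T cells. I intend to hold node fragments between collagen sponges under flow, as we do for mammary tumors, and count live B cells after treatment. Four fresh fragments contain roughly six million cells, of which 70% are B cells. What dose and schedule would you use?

Change the mount before worrying about dose. Lymphocytes are much less firmly attached than mammary epithelium, and sponges let them flush out while viability deteriorates. Even untreated fragments would lose B cells.

Surround four 3 mm fragments with 300 µL of 0.5% agarose at 40 °C, using no sponges. Once it gels, mount it in 10 mL of medium and pump 3 mL each way at 1 mL/min, resting five seconds between strokes.

Your 1:1 dose is 6 million × 0.70, or 4.2 million T cells. Label them with CFSE and add them to the medium at 24 hours. Do not cut the gel open. Human CAR T cells reach embedded tissue sparsely and still kill, whatever pore size would predict.

Two days later, compare live B cells with those in fragments given untransduced cells, and look for labeled cells inside sections.

I am extrapolating from limited human evidence. Try both mounts on your first node, comparing viability and the share of all recovered cells that remains in the tissue.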